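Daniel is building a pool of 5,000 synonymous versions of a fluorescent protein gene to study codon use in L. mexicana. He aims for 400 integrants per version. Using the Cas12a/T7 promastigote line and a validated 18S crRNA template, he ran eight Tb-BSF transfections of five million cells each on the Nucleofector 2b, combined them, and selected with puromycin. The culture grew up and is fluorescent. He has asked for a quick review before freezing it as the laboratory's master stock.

This pool is very unlikely to have the intended coverage. Daniel needs two million independent transfectants. He pulsed 4×10⁷ cells, and Tb-BSF with Cas12a cutting converts approximately one in 1,400–2,000. He should expect 20,000–30,000 founders, or about five per version. Such a culture grows and fluoresces normally, but expansion adds no new founders.

More of the same would require hundreds of cuvettes. His guide already provides the benefit of cutting. What he lacks is the separate, roughly 20-fold benefit of the Lonza Basic Parasite Nucleofector kit, along with a twentyfold larger cell load. I recommend rebuilding as follows.

1. Assume 1% efficiency and 10⁸ cells per kit cuvette. The requirement is 5,000 × 400 ÷ (10⁸ × 0.01), which is two cuvettes, so he should purchase at least four reactions.
2. Make up 20 µL of water per reaction holding 10 µg each of linearized donor and crRNA template, and sterilize it by heating.
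3. Pellet 10⁸ promastigotes per reaction and rinse once with Tb-BSF. The final suspension must be in 100 µL of kit reagent. Higher loads are not known to improve the per-cell rate.
4. Mix cells and DNA, and deliver a single X-001 pulse to the 120 µL in a kit cuvette.
5. Dilute each reaction into 20–50 mL of medium. Apply 40 µg/mL puromycin at six hours, with Cas12a selection continued.
6. Split at 10⁷/mL, retaining more than two million live transfectants every time.

The kit's margin has not been widely replicated, so one reaction should serve as a pilot. A limiting dilution set up before appreciable growth gives the efficiency as −ln(proportion of wells without growth) divided by cells seeded per well, and that value should set the final cuvette count. Before freezing the rebuilt pool, he should have the same measurement for it, plus sequencing against the plasmid library.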